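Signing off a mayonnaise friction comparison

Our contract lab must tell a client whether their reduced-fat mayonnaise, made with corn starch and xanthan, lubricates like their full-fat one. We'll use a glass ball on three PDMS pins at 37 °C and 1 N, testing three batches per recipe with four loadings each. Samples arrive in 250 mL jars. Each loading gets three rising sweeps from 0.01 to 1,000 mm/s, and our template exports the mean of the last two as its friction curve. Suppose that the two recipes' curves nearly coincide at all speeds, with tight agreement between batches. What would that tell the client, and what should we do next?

Discarding a first sweep and averaging later ones suits a stable lubricant such as a simple oil. The surfaces run in, the fluid remains unchanged, and subsequent sweeps are replicates. Mayonnaise need not meet the second condition. Its structure depends on packed droplets and, in the reduced-fat recipe, swollen starch and xanthan.

Before either exported sweep begins, the sample has already been sheared at speeds up to 1,000 mm/s. That can disrupt starch, coalesce droplets and deposit oil on hydrophobic PDMS. Both recipes may contain enough oil to form a similar film, so their later curves could converge even if the fresh products lubricate differently. Surrounding material cannot be assumed to reset the contact, because mayonnaise has a yield stress and deposited oil can persist. Tight batch agreement would not expose this, since conditioning can be highly reproducible.

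The first sweeps bear directly on that risk and have already been run. They include start-up and running-in effects, but both recipes share the procedure, so a consistent difference across batches would be informative. Their slower portions also precede any high-speed damage.

Other concerns carry less weight. Three batches with four loadings give reasonable replication, with batch as the independent unit, and repeated loadings should reveal appreciable variation within a jar. Load, temperature and surfaces are conventional and matched. Salivary amylase could affect the starch recipe selectively, but that limits claims about eating without invalidating an instrumental comparison.

The result establishes similar friction after shear conditioning, with a real but unproven risk that conditioning erased a difference. Before signing off, export the first sweeps and compare recipes by batch, reporting them alongside the conditioned curves and claiming a match only where both agree. Describe the finding as lubrication without saliva, which does not establish equal mouthfeel.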